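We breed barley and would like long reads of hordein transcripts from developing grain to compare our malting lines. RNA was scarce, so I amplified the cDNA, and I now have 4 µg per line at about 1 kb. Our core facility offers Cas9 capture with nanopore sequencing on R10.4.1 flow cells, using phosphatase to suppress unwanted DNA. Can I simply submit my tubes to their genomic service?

Ask the facility for two additions. The essential one comes before their phosphatase, which leaves your cDNA's many 3′ hydroxyls available. Adapters are thought to attach there by just one strand and then tie up pores. You could see over half the available pores showing adapter and fewer than a tenth sequencing.

Have them seal 2 µg using 20 U terminal transferase in 50 µL of its buffer, containing 0.1 mM ddGTP and 0.25 mM CoCl₂. The added nucleotide has no 3′ hydroxyl to ligate. Allow two hours at 37 °C, stop with 20 minutes at 75 °C, and recover the DNA on beads.

The second addition follows cutting. Thermolabile protease releases the end that Cas9 keeps covered, giving about four times the data. Depending on the enzyme, use 56 °C for 10 minutes, then 70 °C for 15 before tailing.

Submit one line initially, since this approach is unproven on your newer chemistry and small panels may yield poorly. Request the early pore-state plot, where successful sealing should leave hardly any adapter.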